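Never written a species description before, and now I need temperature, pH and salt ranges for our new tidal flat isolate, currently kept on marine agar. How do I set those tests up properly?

Vary one factor at a time, in triplicate, with uninoculated controls.

1. Test temperature first, on marine agar at 4, 10, 15, 20, 25, 28, 30, 37, 40 and 45 °C, confirming the optimum in broth.
2. For salt, prepare marine broth from ingredients without NaCl, since the commercial powder contains about 2%. Test 0, 0.5, 1 to 10 in 1% steps, 12 and 15%. State the base medium with your NaCl range, since the range may differ in another medium.
3. Test pH 4 to 10 in half units, using 50 mM acetate (4 to 5), MES (5.5 to 6.5), HEPES (7 to 8), TAPS (8.5) and CHES (9 to 10). Filter sterilise and recheck pH, watching for alkaline precipitates that mimic growth.

Inoculate broths with washed cells at OD600 0.02 and read daily for a week, keeping negatives for two weeks and cold tests for four. Report ranges and optima, ideally testing the closest type strain alongside.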